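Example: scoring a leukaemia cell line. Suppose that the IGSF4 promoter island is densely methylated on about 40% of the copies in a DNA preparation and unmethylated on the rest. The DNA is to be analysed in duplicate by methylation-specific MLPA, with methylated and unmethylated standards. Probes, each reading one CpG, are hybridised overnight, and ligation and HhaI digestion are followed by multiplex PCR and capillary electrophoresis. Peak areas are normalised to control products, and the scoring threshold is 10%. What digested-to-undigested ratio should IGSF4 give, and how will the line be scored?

IGSF4 should give a digested-to-undigested ratio of about 0.40, and the line will be scored as methylated.

Each probe pair hybridises across an HhaI site, GCGC. Where the CpG in the sample strand is unmethylated, HhaI cuts the probe-DNA hybrid and the probe cannot be amplified. Where it is methylated, the hybrid is protected, and the ligated probe yields a PCR product. The undigested reaction therefore counts all copies, while the digested reaction counts only the methylated 40%. Normalising to control products that lack an HhaI site corrects for differences in input and amplification between the tubes. For example, a normalised peak area of 1.00 without digestion would fall to about 0.40 with it.

Because each probe reads only one CpG, one might ask whether that site represents the island. It could mislead if methylation were patchy, with the tested site spared on otherwise methylated copies. Here, however, copies are either densely methylated or unmethylated, so almost any CpG in the island reports nearly the same fraction.

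The methylated standard should give a ratio near 1, and the unmethylated standard a ratio near 0, confirming complete digestion. The duplicates may differ by several percentage points, which is small beside the 30-point margin above the 10% threshold. The result is reported as IGSF4 promoter methylation on approximately 40% of copies.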